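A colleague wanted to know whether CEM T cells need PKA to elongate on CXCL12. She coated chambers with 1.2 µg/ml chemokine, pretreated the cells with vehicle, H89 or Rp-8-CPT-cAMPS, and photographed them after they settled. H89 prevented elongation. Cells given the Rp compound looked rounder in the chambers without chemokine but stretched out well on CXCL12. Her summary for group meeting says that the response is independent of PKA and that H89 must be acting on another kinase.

That summary is premature. The rounder resting cells suggest that the Rp compound gets in and works. However, it competes with cAMP, so a stimulus that raises cAMP can overwhelm it. Roughly, IC50 = Ki × (1 + [cAMP]/Ka), where Ki is the inhibition constant and Ka is the cAMP concentration giving half-maximal activation. H89 competes with ATP and escapes this problem. She should do the following.

1. Weaken the stimulus, which matters most. Keep Rp-8-CPT-cAMPS at 200 µM for 30 minutes and coat with 1.2, 0.6 and 0.3 µg/ml CXCL12. Judge the antagonist at a low dose where vehicle-treated cells still clearly elongate. Soluble chemokine needs its own titration.

2. Score roundness, 4 × area/(π × major axis²), at about five minutes. Calculate the change from each treatment's own unstimulated baseline, so that resting rounding is not mistaken for inhibition.

3. Image cAMP and PKA biosensors every ten seconds after adding soluble CXCL12. Although its receptor couples to Gi, this chemokine can briefly raise cAMP in CEM cells, at least partly through calcium. Test that dependence with 20 µM BAPTA-AM for 30 minutes. Forskolin is a poor substitute, because large, sustained cAMP increases round T cells.

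4. At the full chemokine dose, compare cell-permeant Ht31 (20 µM, one hour) with its inactive control. It displaces type II PKA from anchoring proteins without competing with cAMP.

She can conclude that PKA contributes if activation precedes elongation, the antagonist works at the weaker dose, and Ht31 agrees. She should then report both doses. Until then, the discrepancy is unresolved.

The competition explanation is inferred, mainly from pharmacology in one cell line, so she should use the biosensor to see whether PKA escapes inhibition at the high dose. If cells elongate while PKA is demonstrably suppressed, H89's other targets become worth pursuing.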